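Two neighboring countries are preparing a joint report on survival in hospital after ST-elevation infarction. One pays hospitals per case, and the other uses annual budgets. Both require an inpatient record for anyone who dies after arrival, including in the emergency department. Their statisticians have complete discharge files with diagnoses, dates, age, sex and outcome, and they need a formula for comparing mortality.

The formula follows from the routes by which patients reach the file. Let A patients reach a ward, with W dying there within 30 days, and let E die in the emergency department. The mortality we want is (W + E)/(A + E).

Where emergency deaths are billed as outpatient visits, the inpatient file yields only W/A, which is lower. Comparing that with a complete file would require restoring E or excluding same-day stays in both countries.

Here, both countries create inpatient records for emergency deaths, despite their different payment methods. Each file therefore contains N = A + E cases and D = W + E deaths. Substitution shows that ordinary D/N is already the quantity we want, with same-day stays retained.

Calculate D/N within each age and sex group, using a common transfer rule. Multiply each rate by that group's share of a common reference population, sum the products, and divide one country's total by the other's. This compares hospital mortality, although severity, coding and discharge timing still limit conclusions about care.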